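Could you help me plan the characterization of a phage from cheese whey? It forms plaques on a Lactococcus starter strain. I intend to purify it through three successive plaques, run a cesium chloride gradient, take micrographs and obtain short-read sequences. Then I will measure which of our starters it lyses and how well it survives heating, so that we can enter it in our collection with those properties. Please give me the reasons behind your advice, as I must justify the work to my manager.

Plaques, a gradient band and uniform micrographs can all come from a stock that contains two dissimilar phage genomes. Even lysate from one plaque can carry both, so your collection entry could end up describing a mixture.

That this happens is established, though only for one stock of freshwater cyanophages. Nobody knows how often it occurs or whether it extends to Lactococcus, which is why you should check yours. The cause is also unknown. Both cyanophage genomes carry predicted lysogeny genes, so similar life cycles might keep them together. A host prophage is another possibility, although the genome's apparent absence from other stocks grown on that host argues against it. The plan relies on neither explanation.

1. Purify particles from the stock you will assay, treat them with nuclease to remove free DNA, and then extract and sequence their DNA. A single gradient band tells you only about that band.

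2. Assemble all clean reads de novo and examine every viral contig. Count complete genomes, each with its own terminase and structural genes. This matters most, because keeping only the best contig discards the evidence of a mixture.

3. Map the reads back. A scarce phage may appear only among unmapped reads, while close relatives may merge into one assembly with consistently mixed bases.

4. If there are several genomes, design specific PCR primers for each, for example in the large terminase gene. Test single-plaque lysates and the uninfected starter. A positive starter suggests a prophage or a contaminated culture.

5. If a plaque has just one marker, try regrowing and resequencing it, but do not count on picking to separate them.

Record lysis and heat survival under the stock's name for now. If one genome explains the viral reads without consistently mixed bases, skip the PCR and register one phage, within your detection limit. If several stay together, register them as co-occurring and leave the properties with the stock.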